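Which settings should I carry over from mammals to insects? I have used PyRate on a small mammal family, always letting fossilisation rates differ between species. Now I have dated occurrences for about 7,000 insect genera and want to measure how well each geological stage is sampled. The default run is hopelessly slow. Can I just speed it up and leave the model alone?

Change the model too. The speed comes from Gibbs sampling of origination and extinction times, and your among-lineage option, -mG, can make that sampler settle in the wrong place. Each replicate looks finished while giving preservation rates far from the others. A high effective sample size (ESS) is no protection, because it describes only the region visited. Reports concern large marine datasets, and nobody has established how often it happens, so check your insects directly.

1. Build ten replicates, randomising ages by collection and including records beyond both ends of your interval.
2. Use -PPmodeltest, put any preservation shifts at stage boundaries, and set -pP 1.5 0. That gamma prior is separate from -mG.
3. Run Gibbs without -mG for at least 10 million iterations, discarding 10%, until every ESS passes 200.
4. Plot all ten preservation curves together. If they diverge widely, run independent chains on identical ages. Continued disagreement indicates nonconvergence.
5. Run Metropolis-Hastings and Gibbs on one subset, both without -mG. Expect nearly identical estimates.

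Report that your stage rates ignore differences among insect lineages.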